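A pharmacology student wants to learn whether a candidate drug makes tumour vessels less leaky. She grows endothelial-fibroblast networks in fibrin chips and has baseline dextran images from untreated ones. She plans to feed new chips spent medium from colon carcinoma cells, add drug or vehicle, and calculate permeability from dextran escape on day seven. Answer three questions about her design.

1. Why is the customary 1:1 mixture unsuitable?

It strengthens tumour markers but warps networks, making filling unreliable. Unfilled vessels release no dextran, which can mimic drug benefit.

2. What should she use?

She should start near one-third spent medium. Evidence for that limit is slim, so she should also try less, choosing by day-seven perfusion.

3. How should she handle VEGF and FGF supplements?

She should stop both after 24 hours, as this dose works on that schedule, and pilot keeping them, which suits some laboratories' unconditioned networks.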